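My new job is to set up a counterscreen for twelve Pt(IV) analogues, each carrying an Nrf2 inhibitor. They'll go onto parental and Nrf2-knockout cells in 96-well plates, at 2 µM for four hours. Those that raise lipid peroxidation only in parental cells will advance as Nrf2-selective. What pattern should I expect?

Every candidate needs the cell to reduce it, and my counterscreen line lacks a regulator of reductant supply. A line that is poor at switching compounds on can make a whole series look selective, whatever each member hits.

So I might see many passes, including analogues that act mainly through platinum. The hardest to reduce could even look cleanest. I can't count on that, because other labs' findings are mixed, so I'll have to check our pair.

A blank knockout well won't earn the label "Nrf2-selective", even if its baseline is high and RSL3 pushes it higher. Nor will normal glutathione reassure me, as protein cysteines can reduce Pt(IV). I'll put 2 µM free cisplatin on every plate to bypass activation. For each hit, I'll compare total platinum and ligand release by LC-MS between the lines, at four hours and later. It gets the label only if uptake and release both match.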